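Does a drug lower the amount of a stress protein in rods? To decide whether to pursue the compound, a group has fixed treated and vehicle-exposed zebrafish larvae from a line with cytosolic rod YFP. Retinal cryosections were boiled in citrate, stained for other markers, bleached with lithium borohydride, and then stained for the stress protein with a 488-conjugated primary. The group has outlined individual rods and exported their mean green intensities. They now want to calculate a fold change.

**1. How do these intensities arise?**

Each value adds together antibody fluorescence, autofluorescence, dye left from the earlier round and surviving YFP. About 20 minutes at 100°C in 10 mM sodium citrate, pH 6, can extinguish GFP, but YFP can remain bright even after borohydride as well. The reporter could therefore supply all the rod signal. A steady YFP contribution would pull the fold change towards one, while a drug effect on the transgene could create a false response. The exported values cannot yet support a decision.

**2. How can the group find out whether green is usable?**

They should image unstained sections from both groups before and after the full processing, using the measurement exposure, and compare them with identically processed non-transgenic siblings. Green is available only if the rods fall to that background. No standard correction factor exists, because the surviving fraction is unknown. The evidence is limited to a few larval lines and is inconsistent across labs, so their own check decides.

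**3. How should they obtain the fold change if YFP remains?**

They should dedicate green to outlining rods throughout, and stain fresh sections with a validated antibody in far-red. Faint targets belong in the first round and hard-to-remove labels in the last. Where primaries share a host, only the first round can use secondaries, and later rounds need direct conjugates.

Each dye needs its own inactivation test. Lithium borohydride at 1–2 mg/ml, under white light for 30 minutes, clears CoraLite dyes and weakens Alexa Fluor 488 and 647. Alexa Fluor 555 instead requires 20–30 minutes in 60°C citrate. They should photograph any residue before restaining and match the rounds using DAPI.

Finally, they should confirm that far-red rod signal depends on the primary, subtract each group's same-line no-primary background, and average by larva. The fold change is the treated mean divided by the vehicle mean.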